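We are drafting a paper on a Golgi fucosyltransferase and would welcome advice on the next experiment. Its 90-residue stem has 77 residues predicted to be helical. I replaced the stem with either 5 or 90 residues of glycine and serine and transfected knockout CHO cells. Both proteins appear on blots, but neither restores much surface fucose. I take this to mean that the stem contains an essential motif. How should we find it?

Your stem is mostly helical, so the 90-residue replacement did not preserve its length. At 1.5 Å per helical residue and 3.5 Å per extended residue, the native stem reaches about 160 Å, while the replacement can reach 315 Å. One of your linkers may be too short and the other too long. Test between them before hunting for a motif.

1. Check that the predicted stem contains no folded domain, which would make this sizing unreliable.

2. Order an intermediate linker at 50–60% of the native count, say 48 residues. The estimate (1.5 × helical residues ÷ 3.5) + nonhelical residues gives a similar 46. It is unvalidated and ignores coiling, so keep your other two lengths in the series.

3. Transfect all three alongside wild type. Measure surface fucose and lysate activity divided by enzyme abundance. Count cleaved bands likely to hold the entire catalytic domain, or you may inflate specific activity.

4. Compare overlap with Golgi and endoplasmic reticulum markers. Poor activity with retention in the reticulum suggests a folding or trafficking defect that another length might cure.

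5. Let the best replacement decide the claim. If any linker rescues fully, no stem motif is essential for activity under these conditions, and your two failures do not outweigh that. If none does, try lengths on either side of the best. Cross-check with single-helix deletions and a soluble stemless enzyme, which may be active even when its anchored counterpart is not.

6. Assess stability by cycloheximide chase and assembly by co-immunoprecipitation of differently tagged copies. A fully active replacement can still turn over quickly or associate poorly.

The intermediate construct is the one most likely to change your paper. Evidence for any particular optimum is thin, however, and rescue after transfection may weaken at endogenous expression, so state the expression conditions with your conclusion.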